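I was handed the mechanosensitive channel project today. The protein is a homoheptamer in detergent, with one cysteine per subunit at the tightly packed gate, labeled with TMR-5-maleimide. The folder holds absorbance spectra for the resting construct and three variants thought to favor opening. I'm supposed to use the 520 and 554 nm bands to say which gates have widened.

These spectra arise because rhodamines absorb near 520 nm when stacked, which takes both closeness and freedom to turn. With such stubby tethers, a widened, looser gate might stack more. I can't assume that holds here, so I'll calibrate the band on known states.

For spacing, I need each construct's anisotropy at roughly 0.05 and 0.5 dye per subunit. Homo-FRET produces the extra depolarization at high labeling, so a smaller difference suggests a wider gate. I'll believe that only if sparse values agree and lifetimes remain constant throughout, since quenching could mimic widening.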